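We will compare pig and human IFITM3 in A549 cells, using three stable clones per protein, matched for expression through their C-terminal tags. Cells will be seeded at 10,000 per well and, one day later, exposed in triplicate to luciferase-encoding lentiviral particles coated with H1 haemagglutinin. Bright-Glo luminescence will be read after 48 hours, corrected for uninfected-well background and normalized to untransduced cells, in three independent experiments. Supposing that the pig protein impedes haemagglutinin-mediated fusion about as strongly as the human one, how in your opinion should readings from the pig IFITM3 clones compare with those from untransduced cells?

Bright-Glo responds to the amount of active luciferase in the well. That depends on particle entry, reverse transcription, integration, reporter expression and the number of living cells. A fusion block lowers the signal, but so could a defect at any later step.

One possibility is that IFITM3 hinders the lentiviral carrier or reporter whatever its coat. To mimic haemagglutinin restriction, this would have to cause a severalfold loss. IFITM3 in target cells acts mainly on membrane fusion, however, and lentiviral cores entering through resistant envelopes are generally affected little. Its ability to reduce virion infectivity when expressed in producer cells does not apply, because the particles are made elsewhere and undergo a single round. Any general effect should be small beside the block to haemagglutinin, which fuses in the late endosomal compartments where IFITM3 acts. Particles bearing amphotropic murine leukaemia virus envelope would confirm this, whereas VSV-G is itself partly sensitive.

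Clonal differences in growth or permissiveness could also shift readings against the untransduced population. Equal seeding leaves three days for cell numbers to diverge, but a fivefold deficit would require more than two lost doublings, which would be visible and unlikely in all three clones. If the pig protein did nothing to fusion, its clones should scatter around the untransduced value. Conversely, basal IFITM3 in unstimulated A549 cells is low enough that it should not hide the effect of the added protein.

The pig IFITM3 clones should therefore give clearly lower luminescence than untransduced cells, similar to that of the expression-matched human clones. A rough expectation is 10 to 30% of the untransduced signal, or lower with strong expression, with the exact depth depending on the particular H1. That reduction would reasonably be read as restriction of haemagglutinin-mediated entry.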